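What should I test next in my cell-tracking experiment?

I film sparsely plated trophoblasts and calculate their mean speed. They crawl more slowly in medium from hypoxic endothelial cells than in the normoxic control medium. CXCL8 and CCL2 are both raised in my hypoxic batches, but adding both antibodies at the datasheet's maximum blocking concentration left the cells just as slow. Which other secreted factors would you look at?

Slow tracks can arise from too much chemokine or from too little. If ordinary levels support crawling and high levels hinder it, full blockade swaps one slow condition for another. Your result therefore does not clear CXCL8 or CCL2. The datasheet tells you what blocks signaling, whereas you need the dose that leaves a normal amount.

Before changing targets, dilute downward in twofold steps until the antibodies do nothing. Wider steps could skip the useful window. Film each antibody alone and the pair, which may need less of each. Crucially, put every dose into normoxic medium too, and match total IgG with isotype in both media.

Using mean speeds, calculate rescue as (hypoxic with antibody − hypoxic with isotype)/(normoxic with isotype − hypoxic with isotype). You want the smallest dose giving nearly one while normoxic speed holds steady. Repeat it and its neighbors with independent batches.

If rescue appears and then fades as controls slow, with isotype inert, you probably over-neutralized. This explanation is inferred from sparse evidence, so also track cells in normoxic medium spiked with increasing recombinant chemokines.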